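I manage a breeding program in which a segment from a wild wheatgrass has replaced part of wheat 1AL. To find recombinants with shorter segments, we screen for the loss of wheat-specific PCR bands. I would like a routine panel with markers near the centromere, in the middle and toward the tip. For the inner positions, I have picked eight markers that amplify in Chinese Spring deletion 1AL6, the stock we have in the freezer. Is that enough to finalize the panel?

Check those eight on other deletions first. Although 1AL6 is listed as breaking at 0.56, it still carries some markers from the outer 39% of the arm. The listing describes chromosome length, whereas a band shows only that the sequence survives somewhere. If one of your inner markers is really distal, a short terminal introgression could look long, and you might discard the plant you want.

Obtain 1AL1 (0.17) and 1AL3 (0.61), confirm arm specificity, and run your candidates with several known distal markers. Verify that each shorter arm lacks everything missing from the longer ones. Set aside any line that repeatedly fails this test for several markers. How often 1AL6 misleads is not established, so compare your own DNA directly with 1AL3.

Take centromeric markers from those amplifying in both 1AL1 and 1AL3, middle markers from those amplifying in 1AL3 alone, and outer markers from those absent in both. Cross-check against linkage positions. Until then, record all eight as "1AL, bin unresolved" and cull no plants on their evidence.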